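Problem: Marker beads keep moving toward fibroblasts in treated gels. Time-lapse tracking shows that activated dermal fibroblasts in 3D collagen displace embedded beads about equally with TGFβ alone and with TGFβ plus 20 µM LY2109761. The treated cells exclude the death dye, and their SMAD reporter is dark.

Most people would add more inhibitor, but try less. At 20 µM, LY2109761 can itself drive remodeling through MEK–ERK in healthy, SMAD-silent cells, although about 2 µM suppresses it. Track beads across threefold dilutions from 20 to 0.25 µM, with and without TGFβ, keeping DMSO constant. A U-shaped displacement curve, together with movement above vehicle in drug-only gels, implicates the compound. Adopt the lowest nontoxic dose that suppresses movement and SMAD without elevating phospho-ERK. Evidence for these doses is limited, so locate your own window before claiming receptor independence.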